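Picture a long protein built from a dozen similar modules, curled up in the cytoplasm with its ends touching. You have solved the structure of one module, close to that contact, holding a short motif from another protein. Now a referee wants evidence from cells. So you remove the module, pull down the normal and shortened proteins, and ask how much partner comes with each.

A quick reading would reject your structure if the band failed to fade. Yet a correct structure can give you a darker band. Recovery below saturation roughly adds up each site's accessible fraction divided by its dissociation constant. Curled-up wild-type may hide nearly everything. Remove or destabilise a module beside the clasp, and you may uncover more than you took away. When other sites are plausible, that is the direction to favour, although the evidence is slim and gives us no standard size. With only one site, or a protein already open, expect no such gain.

How do you answer the referee? Mutate the motif's buried hydrophobic residues to alanine, and check that binding disappears, including whatever the deletion gained. Model the motif against each module, with positive and negative controls, and test the candidates as short fragments. Repeat the full-length pulldowns at least three times, normalising to captured bait. And before you say that the protein opened, try an independent activating mutation with and without your deletion.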